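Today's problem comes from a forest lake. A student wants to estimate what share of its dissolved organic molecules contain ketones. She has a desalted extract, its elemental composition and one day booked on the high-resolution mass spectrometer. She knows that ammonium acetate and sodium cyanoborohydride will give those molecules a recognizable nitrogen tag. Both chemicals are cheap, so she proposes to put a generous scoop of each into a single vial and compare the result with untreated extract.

What would she conclude if few tags appeared? She might blame the lake, or reach for a bigger scoop. Yet with this kind of material, labeling can rise to a summit and come down again. A fivefold overshoot can lose around half the signal, leaving a spectrum much like that from too little reagent. We do not know why, or whether every material peaks in the same place.

So she needs a row of vials. She multiplies sample milligrams by the oxygen fraction and divides by 16 to get millimoles of oxygen. Against that, she sets ammonium/hydride equivalents of 2/0.4, 10/2 and 50/10, with replicate controls lacking reagent. After 48 hours, she evaporates, acidifies in the hood because of hydrogen cyanide, and extracts. The right dose gives both the largest nitrogen-containing share of signal and the most extracted nitrogen.

Suppose she wants the reaction to go further. She should hold that dose and wait a week, knowing that she will recover less carbon. Even then, conversion is incomplete, and her estimate is an approximate lower bound.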